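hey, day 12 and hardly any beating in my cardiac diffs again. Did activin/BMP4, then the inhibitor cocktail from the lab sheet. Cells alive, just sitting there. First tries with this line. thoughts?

Most likely the activin/BMP4 doses don't suit this line, as the window is narrow and varies between lines. Assuming human cells, I'd work through these in order:

1. Titrate the induction. For a combined treatment, try activin A at 3, 6 and 12 ng/mL against BMP4 at 2.5, 5 and 10. If yours is sequential, try half, standard and double doses. Look for widespread Brachyury around day 2.

2. Check the starting cells. They should be undifferentiated and over 90% OCT4 positive. Try three seeding densities, since density changes the effective dose.

3. Check the cocktail. It should include a Wnt inhibitor, such as 5 µM IWP2, typically for 48 hours from day 3. Use fresh stock and try a day either side. Good Brachyury followed by little NKX2-5 points here.

4. Check the medium. Insulin early on suppresses cardiac specification, so if you use B27, keep it insulin-free until about day 7.

Stain a well for cardiac troponin T now. If plenty are positive, feed with insulin-containing medium and wait until day 16 to 20, checking plates while warm because cooling stops beating. If few are, restart with a line that works in your lab alongside. Should both fail, replace the growth factors. If only yours keeps failing, try CHIR99021 at 4 to 12 µM for 24 hours, followed by IWP2 on day 3.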